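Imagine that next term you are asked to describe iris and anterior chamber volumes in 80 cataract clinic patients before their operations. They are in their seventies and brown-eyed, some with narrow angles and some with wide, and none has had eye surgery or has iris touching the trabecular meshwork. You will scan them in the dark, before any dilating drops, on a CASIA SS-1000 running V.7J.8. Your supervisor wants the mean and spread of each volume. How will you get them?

You will be tempted to copy two numbers off the screen. Before you do, look at where the coloured line around the iris ends. On just about every slice, it gets the root wrong. On something like half the slices or more, it misses the pupil margin too. This happens on beautiful scans, and with narrow and wide angles alike.

What does that cost you? The chamber comes out about 1% high, which you could usually live with. The iris comes out about 3 microlitres under an expert's tracing on average, and that is 7 to 10% of the thing you are measuring.

Why does the software do it? One suspicion is that pigment soaks up so much light that the border fades. Another is that the program is working to a different idea of where the iris ends. And I wouldn't rule out our being a little free with the pen ourselves, at a root we can barely see.

Now, somebody always asks whether we can just add three microlitres. That buys you a rough estimate. But one eye is missing a little and the next is missing a lot, and your supervisor asked for the spread. Add a constant, and all that uneven error is still sitting in your standard deviation.

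So here is what you do. Open the built-in editor and visit all 128 slices, one every 1.4 degrees. First, and this is the part that counts most, pull the iris outline out to its junction with the ciliary body and in to the pupil margin. Second, find the angle recess marker, which tends to land on the ciliary body, and move it to the apex. Third, follow the posterior iris and anterior lens surfaces, and fix them where they wander. For review, my first try would be a second person going over each slice.

Then recompute both volumes for all 80 patients, and take your means and spreads from those.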